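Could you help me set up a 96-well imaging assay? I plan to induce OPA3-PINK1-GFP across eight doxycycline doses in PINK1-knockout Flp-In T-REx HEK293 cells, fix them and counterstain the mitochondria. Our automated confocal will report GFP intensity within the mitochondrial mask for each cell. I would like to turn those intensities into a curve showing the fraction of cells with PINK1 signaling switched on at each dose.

Your score comes from GFP on an OPA3-tethered kinase, so it counts molecules whether or not they work. In this cell line, PINK1 anchored that way collects at mitochondria but leaves ubiquitin and Parkin without detectable phosphorylation, even under depolarization.

Add a phospho-Ser65 ubiquitin stain and make its intensity within the mask your score. Also build an inducible fusion of HSP60 residues 1–27 with all of PINK1 111–581, as starting beyond Ile111 loses activation. This version needs depolarization, so apply 10 µM CCCP for 3 hours before fixing.

Labs have had differing results with the anchor, so devote the first plate to both fusions, wild type and kinase-inactive D384A, each with and without CCCP. Set the positive threshold from D384A, and blot matching wells for PINK1 and phospho-ubiquitin. The anchored construct is usable if it signals even when dialed down to the abundance of depolarized wild type.

I expect bright GFP with background phospho-ubiquitin while the controls respond normally. On that result, run your eight doses with the HSP60 fusion plus CCCP and plot the fraction of phospho-ubiquitin-positive cells.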